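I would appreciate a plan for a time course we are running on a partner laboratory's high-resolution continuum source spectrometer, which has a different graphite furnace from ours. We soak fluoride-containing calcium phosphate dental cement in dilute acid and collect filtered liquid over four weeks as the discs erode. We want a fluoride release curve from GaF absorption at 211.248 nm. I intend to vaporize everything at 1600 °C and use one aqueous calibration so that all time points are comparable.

Eroding discs release calcium and phosphate along with fluoride, so your matrix may change at every time point. At 1600 °C, that can distort the curve. Calcium can reduce recovery by something like 20%, probably by diverting fluorine into CaF, while heat intensifies phosphate's overlapping spectrum. Your priority is to find how little heat this furnace needs to make GaF efficiently.

Begin with a zirconium-coated platform. Apply palladium–zirconium modifier containing 5 µg palladium, together with 30 µg gallium, and heat to 1100 °C. After cooling, introduce 6 µL of sample, 30 µg more gallium and 20 µg sodium acetate. Use about 500 °C for pyrolysis, safely below the losses seen above 700 °C.

Now map the vaporization response over 1000–1600 °C for a standard, an early sample and a late sample. Fix the temperature slightly beyond the maximum, expecting about 1300 °C. Experience across instruments is thin, so run replicate recoveries with and without your highest calcium and phosphate concentrations.

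Check that the gallium line near 211.20 nm shows an excess. Crowded background structure points to phosphate. If you correct it by least squares, make sure the reference phosphate is uncontaminated by fluorine.

Bring each sample toward 0.1 mg/L fluoride by dilution, remembering that gallium alone may contribute a blank around 0.03 mg/L. Intersperse blanks to reveal carryover.

Unless dilution is many thousandfold, pair each time point with an equally diluted portion containing an extra 0.1 mg/L, keeping the total under roughly 0.4 mg/L. Use integrated absorbances in c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), then multiply by the dilution factor. Overlap survives this calculation, so dilute again wherever phosphate structure remains.

Finally, measure several of the same liquids with a fluoride electrode. The results should match provided the released fluorine is present as fluoride.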